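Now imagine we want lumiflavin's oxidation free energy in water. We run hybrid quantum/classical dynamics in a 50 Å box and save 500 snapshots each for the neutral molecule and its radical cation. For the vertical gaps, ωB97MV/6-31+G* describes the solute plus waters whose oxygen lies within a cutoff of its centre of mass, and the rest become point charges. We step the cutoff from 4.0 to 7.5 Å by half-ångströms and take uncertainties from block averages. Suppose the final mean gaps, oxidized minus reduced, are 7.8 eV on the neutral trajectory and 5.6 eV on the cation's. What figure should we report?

We start with what averaging the two gaps assumes. Linear response grew out of electron transfer between compact, fairly rigid ions in polar solvent, and it needs roughly Gaussian gap fluctuations of similar width in both states. Lumiflavin is a fairly rigid ring system with a delocalized cation charge, and we are keeping its protonation fixed, so it is a reasonable candidate. Half the difference between our gaps gives a reorganization energy of 1.1 eV, which is plausible for a molecule this size in water.

A cutoff around the centre of mass also suits a round solute, whereas lumiflavin is flat and extends roughly 5 Å from its centre along the long axis. At 4.0 Å we mostly select waters above and below the rings. By 7.5 Å, however, we include most of the first shell, with only some waters at the ends left outside. Those remain as point charges, so their main electrostatic contribution is still present. We lose only their electronic polarization and charge transfer, probably worth several hundredths of an electronvolt to about a tenth. That could affect the last digit, but a substantial distortion would require those few waters to contribute several tenths. Our cutoff series already checks this, since such strong effects should appear as continuing shifts when waters near the carbonyls enter over the last steps.

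We should report (7.8 + 5.6)/2, or 6.7 eV, about 650 kJ/mol, as the linear-response oxidation free energy for this simulated system. Its statistical uncertainty is half the square root of the sum of the two squared block standard errors, and we quote any remaining cutoff drift alongside it. The 7.8 eV value is the vertical ionization energy, and turning 6.7 eV into an electrode potential requires a consistently defined absolute reference.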